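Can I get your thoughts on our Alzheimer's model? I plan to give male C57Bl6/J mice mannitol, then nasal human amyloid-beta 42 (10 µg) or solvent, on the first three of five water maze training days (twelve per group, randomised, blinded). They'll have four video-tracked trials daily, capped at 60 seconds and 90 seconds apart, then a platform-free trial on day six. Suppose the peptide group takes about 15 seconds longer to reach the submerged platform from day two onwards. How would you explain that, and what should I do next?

The water maze measures how quickly a mouse learns to find a hidden platform using cues around the room. Latency usually falls over several days as searching becomes more direct, although it also depends on swimming speed. Nasal dosing can deliver a small fraction of a peptide to the brain along olfactory and trigeminal routes, and mannitol is intended to improve access. Once there, soluble amyloid-beta 42 aggregates can disturb synaptic plasticity within hours, without forming plaques.

The most likely explanation for your result is therefore an acute, peptide-induced impairment of spatial learning. A gap that opens on day two fits, because both groups begin naive and separate as the controls learn. Mannitol, nasal handling and any chilling from closely spaced swims are shared, and allocation is randomised and blinded.

Could the treated mice simply swim more slowly? If controls take roughly 25 seconds, adding 15 seconds over the same route would require nearly 40% lower speed. That would be a conspicuous physical impairment, which I wouldn't expect from this dose, and your tracks will show it directly. Longer paths at similar speeds would support the learning explanation.

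Next, analyse latency and path length across days with the mouse as the experimental unit, allowing for trials that hit the 60-second cap, and report speed, floating and wall-hugging alongside them. On day six, compare target-quadrant time and mean distance from the former platform position. A weaker preference would support poorer spatial memory, though it could follow from poorer initial learning. Finish with a short visible-platform session to confirm vision and motivation.

Then replicate with a characterised peptide preparation and a scrambled-peptide group, and measure human amyloid-beta in the hippocampus of perfused mice shortly after dosing. I would describe this as a model of acute amyloid-induced cognitive impairment, since six days cannot capture progressive Alzheimer's disease.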